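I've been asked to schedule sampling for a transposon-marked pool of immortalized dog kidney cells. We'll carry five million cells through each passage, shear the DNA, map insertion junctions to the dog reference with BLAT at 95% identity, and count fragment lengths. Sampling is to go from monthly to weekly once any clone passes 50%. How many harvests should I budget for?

The obvious fear is losing clones by chance at passage, but with five million cells transferred, no sizeable clone will go that way.

I'm less easy about the schedule hanging on reads that must first clear a fixed score. When a score only stands in for being real, atypical cases fail as a group. Root DNA rejected for poor absorbance ratios is like this, since it can amplify perfectly well.

My score is identity, and my group is all the reads from one insertion, which share a flank. If the leading clone fails, its rivals will be inflated, and the weekly sampling could start late, never, or for the wrong clone.

In vector-marked cells, a 95% cutoff can erase a dominant site, probably through local divergence from the reference. Separately, fragment lengths run out and understate large clones despite correction. For dog cells and transposons these are suspicions, so I'll check before fixing the calendar.

I'll put unique molecular identifiers in the linker and use BWA-MEM with no identity cutoff, requiring three exact bases at the junction, 60 aligned bases and high mapping quality in repeats. Several clones of measured copy number should each show all their sites, and a single-copy clone mixed to 50% and 75% should read near those values. Then I'll lock the settings and budget the harvests.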